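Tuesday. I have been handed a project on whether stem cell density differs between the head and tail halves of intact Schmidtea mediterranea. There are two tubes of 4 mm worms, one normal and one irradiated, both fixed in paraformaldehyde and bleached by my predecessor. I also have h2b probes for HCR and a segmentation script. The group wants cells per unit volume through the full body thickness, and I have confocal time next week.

A rushed measurement could report low density wherever the worm is thickest, simply because my script misses weakly stained cells. I need brightness as well as penetration. Proteinase K would mostly buy me the latter, and SDS would buy neither.

So I will put these worms in DEEP-Clear S1 for half an hour at 37°C. Their being bleached is no reason to omit it, since I want its effect on labeling. I can leave out the enzyme, which offers no extra benefit.

After an SSCT wash and prehybridization, they get 10 nM probes for two hours at 37°C. Then I must keep them out of the incubator: four 30-minute washes in HCR wash buffer at about 23°C should leave around threefold more signal. That relaxes stringency, so I need the irradiated tube and a no-probe sample.

Following overnight amplification, washing and post-fixation, I will use ProLong Glass. Scale S4 would erase the fluorescence.

None of this guarantees accurate counts. I will graph cell intensity by depth and score the thickest region myself.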